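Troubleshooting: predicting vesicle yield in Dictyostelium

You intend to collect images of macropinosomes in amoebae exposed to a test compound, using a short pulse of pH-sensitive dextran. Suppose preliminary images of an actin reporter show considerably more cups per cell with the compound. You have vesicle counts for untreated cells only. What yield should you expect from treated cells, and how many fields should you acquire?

Use the untreated yield as your provisional expectation, allowing that the compound could move it up or down. Cups become more numerous when they last longer as well as when they form more often, so their abundance cannot predict completed vesicles.

In intact Hydra, gadolinium chloride can give a marked cup increase with no detectable increase in vesicles after a short pH-sensitive dextran pulse. The explanation is open, and your amoebae may or may not show a similar gap. Check before cutting the acquisition.

Calculate fields needed as the vesicle target divided by untreated vesicles per field, at matched cell density. Then pulse treated and untreated cells side by side, wash them and count puncta.

If puncta do not rise and you need to know why, apply the compound first and pulse with pH-insensitive dextran. Compare cups, vesicles and total internalized fluorescence after the wash and after a brief chase. A gain seen only this way makes tracer or timing the first thing to change.

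Acquire the full number of fields for both conditions until a vesicle gain proves repeatable.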